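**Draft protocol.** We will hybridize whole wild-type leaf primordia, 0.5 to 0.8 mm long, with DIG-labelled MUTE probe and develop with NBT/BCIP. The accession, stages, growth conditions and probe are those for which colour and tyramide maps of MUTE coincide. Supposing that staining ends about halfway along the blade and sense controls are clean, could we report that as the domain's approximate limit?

**Comments.** This infers a boundary from unstained tissue, which is unsafe wherever sparse positive cells go undetected. With SPCH, colour staining can lose such cells beyond the base, probably owing to lower sensitivity, and so understate the overlap with MUTE. That boundary calls for amplified fluorescence and confocal microscopy.

For your estimate to suffer likewise, fluorescence would have to reveal MUTE territory that colour leaves out. You are working with a gene and conditions for which the two agree, so you could report that the MUTE domain reaches about mid-blade. Proceed as drafted:

1. Develop antisense and sense samples for the same time.
2. Photograph each primordium in bright field.
3. Divide the distance from base to staining limit by primordium length.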